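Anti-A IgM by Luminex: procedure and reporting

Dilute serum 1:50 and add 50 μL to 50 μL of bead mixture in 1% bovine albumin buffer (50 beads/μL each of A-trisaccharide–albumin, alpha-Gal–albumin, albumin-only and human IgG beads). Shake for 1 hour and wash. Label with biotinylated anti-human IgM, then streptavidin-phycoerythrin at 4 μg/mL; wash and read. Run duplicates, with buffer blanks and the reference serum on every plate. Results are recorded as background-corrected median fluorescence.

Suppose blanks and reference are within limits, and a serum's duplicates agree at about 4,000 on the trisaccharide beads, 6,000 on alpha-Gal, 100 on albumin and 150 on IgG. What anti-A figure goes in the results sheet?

The obvious figure is about 3,900, obtained by subtracting the albumin-only signal of 100 from the trisaccharide signal of 4,000. The albumin beads are the appropriate background because they carry the same protein and pass through the same serum and detection reagents, but lack the sugar.

That reading could be undone if much of the signal came from IgM binding something other than the A trisaccharide. The strong alpha-Gal result might suggest a generally sticky serum, but such a serum would also light up the albumin and IgG beads, and both are low. Natural antibodies to alpha-Gal are abundant in most people, so 6,000 is unsurprising. It is a separate antibody measurement and should not be subtracted.

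Rheumatoid factor could also inflate the result, because this IgM can attach to any IgG anti-A already bound to the beads. It would, however, bind strongly to the human IgG beads too. These read 150, only 50 above albumin and tiny beside 4,000, so there is no sign of meaningful interference and no further correction is needed.

The duplicates agree, and the blanks and reference serum are within limits, so the run is valid. The value is a fluorescence reading at the stated dilution and needs no multiplication by the dilution factor.

The simple subtraction holds. Enter anti-A IgM as approximately 3,900 background-corrected median fluorescence units at a serum dilution of 1:50.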